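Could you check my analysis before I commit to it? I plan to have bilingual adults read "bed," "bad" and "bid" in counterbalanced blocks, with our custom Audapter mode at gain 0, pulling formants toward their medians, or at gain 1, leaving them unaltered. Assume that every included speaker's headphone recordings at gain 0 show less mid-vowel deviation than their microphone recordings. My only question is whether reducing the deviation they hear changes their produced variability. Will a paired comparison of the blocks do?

Yes, the paired comparison answers your question.

Gain 0 causes trouble when someone takes the dose from the setting. In a custom Audapter mode, it leaves about half the deviation measured at mid-vowel, and an occasional speaker gets no reduction, even though magnification is accurate on average. That would matter if you claimed to have removed all variability, or if you needed an exact fraction and picked the gain by arithmetic.

You ask only whether a reduction changes speech, and your headphone recordings show a reduction for everyone included. You therefore have the contrast you need, and there is no reason to tune the gain.

Calculate each speaker's mean produced distance from their vowel medians in each condition, subtract the gain 1 value from the gain 0 value, and estimate the mean difference with its confidence interval. Describe the condition as reduced feedback deviation and give the heard-to-produced ratios from your recordings. If speech is unchanged, say that this reduction had no detectable effect. Keep both conditions and run the paired test.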